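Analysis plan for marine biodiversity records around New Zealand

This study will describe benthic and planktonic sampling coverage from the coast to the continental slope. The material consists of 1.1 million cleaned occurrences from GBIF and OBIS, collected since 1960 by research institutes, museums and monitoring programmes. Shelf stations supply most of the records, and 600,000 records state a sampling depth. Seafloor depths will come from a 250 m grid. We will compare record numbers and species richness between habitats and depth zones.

Two depth checks will be run and reported independently. Simply discarding occurrences deeper than their pixel could eliminate around half of those with depths, predominantly on the shelf, whereas a contour check is expected to reject a fraction of one percent. A combined figure would confuse gross inconsistencies with possibly valid bottom samples.

**Contour check.** The region will be divided at 500 m. Occurrences reported below that depth but located in the shallow zone will be excluded. Errors within either zone will escape this check.

**Missing depths.** Occurrences with no depth will be zoned by their coordinates, marked, and retained for overall coverage and richness.

**Pixel check.** With depths positive downward, we will define d = sampling depth − seafloor depth. Reported depth accuracy will determine a tolerance t. The classes will be planktonic (d < −t), benthic (|d| ≤ t) and below the seafloor (d > t). The third class will be preserved but omitted from habitat comparisons. Coastal occurrences with no pixel will be tallied apart.

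**Pilot.** We provisionally allow for only about 300,000 classifiable records, of which perhaps 5% will be benthic. Evidence for these proportions is limited and findings differ between laboratories, so both checks will first be applied to 20,000 randomly drawn records with depths, and the allowance will be revised accordingly.

**Diagnostics.** Flagged occurrences will be mapped and summarised by source, station, decade and depth zone. Slight excesses will be read as possible resolution mismatch, and large or uniform ones as possible metadata faults. Counts will also be given at half and twice the chosen tolerance, since it is unknown how many records a wider tolerance recovers.

**Interpretation.** The classes indicate sampling position and do not establish an organism's ecology. We will therefore examine how known bottom-dwelling taxa are distributed among them. Wherever many are flagged, apparent benthic gaps will be reported as possibly inflated by filtering.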